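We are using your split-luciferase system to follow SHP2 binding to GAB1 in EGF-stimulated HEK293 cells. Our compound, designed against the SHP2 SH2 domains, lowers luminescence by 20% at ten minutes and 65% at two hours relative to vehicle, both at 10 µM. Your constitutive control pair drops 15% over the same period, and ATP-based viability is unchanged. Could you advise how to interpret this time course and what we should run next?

Your data suggest a real reduction in the SHP2 and GAB1 complex, but do not yet establish direct disruption. Correcting for the control leaves about 60% inhibition at two hours, so luciferase inhibition and toxicity are unlikely to explain most of it.

There are three main explanations for the slow onset:

1. The compound may enter cells slowly, which is common for charged SH2 ligands, or compete slowly with established complexes. Preincubation should strengthen the early effect.
2. GAB1 phosphorylation may be falling through an effect on EGFR or another upstream step. This would call for a kinase counterscreen.
3. One fusion protein may be declining in abundance, which the control pair would not reveal. Shorter treatment or a lower dose may separate this from inhibition.

We would first run a preincubation experiment. Serum-starve the cells for about four hours, treating with 0.03 to 30 µM compound for the final 10, 60 or 120 minutes. Add substrate, take a baseline, then add your usual EGF dose and read every minute or two for 30 minutes. Include vehicle, unstimulated cells, the constitutive pair and 1 µM erlotinib as a positive control. Compare the EGF-induced increases, since the vehicle response may have faded considerably by two hours, making percentages at that point misleading.

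In parallel wells, blot for both fusions, phospho-EGFR, GAB1 pY627 and phospho-ERK. Dose-dependent loss of recruitment with preserved protein levels and upstream phosphorylation supports direct inhibition, and ERK activation should fall with it. Reduced phospho-EGFR points upstream. A fall in pY627 alone is ambiguous, because bound SH2 domains can protect that site from phosphatases.

If the result remains unclear, add compound to a mild lysate of stimulated cells containing phosphatase inhibitors. Rapid inhibition there points to slow cell entry. Fluorescence polarisation with purified SHP2 SH2 domains and a GAB1 phosphopeptide would confirm direct competition, ideally alongside an inactive analogue.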